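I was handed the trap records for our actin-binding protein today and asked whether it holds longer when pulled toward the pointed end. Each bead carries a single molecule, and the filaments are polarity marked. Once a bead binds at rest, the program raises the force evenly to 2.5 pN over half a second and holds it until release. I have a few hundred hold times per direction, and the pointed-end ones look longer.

Can I take these lifetimes at face value? I would hesitate if the trap had jumped to position. That loads a bond at thousands of pN/s and can produce a directional difference that vanishes under slow ramps, possibly because the spike changes how the bond breaks. But 2.5 pN over half a second is 5 pN/s, so these bonds were already loaded gently. I will time each attachment from the start of the hold, fit the survival curves for each direction, and report the lifetime ratio at 2.5 pN with a bootstrap interval.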